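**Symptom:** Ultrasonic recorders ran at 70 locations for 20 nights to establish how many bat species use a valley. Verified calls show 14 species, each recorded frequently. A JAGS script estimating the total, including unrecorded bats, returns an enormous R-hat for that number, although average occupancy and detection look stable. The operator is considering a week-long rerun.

**Action:** Check survey completeness before rerunning. Average [1 − ψ(1 − (1 − p)^20)]^70 over the fitted community distributions of occupancy ψ and nightly detection p. A value near zero means almost nothing was missed. That is where data-augmented JAGS models with Beta(0.001, 1) inclusion priors give their worst richness R-hat, because inclusion indicators seldom switch. Sparse recordings tend instead to give wide, inflated totals.

Extra runtime may not help. Disperse the starting indicators, examine every chain's richness trace, confirm hyperparameter convergence separately, and disclose any remaining sticking with the total.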